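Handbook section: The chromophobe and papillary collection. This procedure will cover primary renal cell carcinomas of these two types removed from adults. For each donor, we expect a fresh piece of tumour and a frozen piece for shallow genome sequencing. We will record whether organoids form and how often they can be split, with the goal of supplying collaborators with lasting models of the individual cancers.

1. Make the medium with EGF and without R-spondin1 or A83-01, and use it from day zero. Almost all these tumours depend on EGF but form organoids without the other two. Each of those helps normal kidney grow, so adding them costs money and risks favouring the wrong cells.
2. Use Advanced DMEM/F12 containing B27, 50 ng/mL EGF, 1.25 mM N-acetylcysteine, 10 mM nicotinamide and 10 µM SB202190 as a starting recipe. Noggin and FGF10 are unnecessary.
3. Digest tumour-rich tissue to limit normal carryover. Seed 20,000 cells per 40 µL dome of over 75% Matrigel, with 10 µM Y-27632 from digestion until day 7 to support survival.
4. Split 1:2 to 1:3 every two to three weeks. Allow for about a quarter of donors yielding no line.
5. After two or three passages, compare a copy number change confirmed in the frozen piece with its level in culture, because the omissions are not known to stop normal overgrowth.
6. If the change is fading, hold the line back and try picking and genotyping single organoids. If it is retained, release the line.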